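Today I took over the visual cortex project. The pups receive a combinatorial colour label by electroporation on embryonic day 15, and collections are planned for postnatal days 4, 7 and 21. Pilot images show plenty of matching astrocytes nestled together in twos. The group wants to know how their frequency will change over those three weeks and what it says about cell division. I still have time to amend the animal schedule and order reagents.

What controls the number of pairs? Division creates them and movement breaks them up. If only division declined, they would disappear, but movement declines too, and late sisters apparently often stop beside each other. So I should expect a level curve, near 20% of labelled astrocytes, with almost no division behind it by day 21. A forecast based on proliferation would miss that last point severalfold. Above all, my design must measure division independently.

First I need credible sisters. I will accept colour combinations rarer than 2% in cells less than 600 µm apart, checking that radius against how far our rarest colours spread. Sisters count as a doublet if their three-dimensional distance is below our average nuclear diameter, which should be around 6 µm. For each pup, including the oldest, I will work out 100 × cells in doublets / labelled astrocytes scored.

Next, the schedule needs four EdU groups, with injection 24 or 48 hours ahead of fixation on day 4, and the same two delays for day 7. Distances between EdU-positive sisters should increase with the delay if they are moving. They should be distinctly shorter on day 7, averaging less than the width of one cell's territory, if that movement is fading.

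I will also order a Ki67 antibody for all ages. I anticipate some negative doublets even in the youngest pups, though I cannot tell from this when they divided. Finally, I will record depth. Newly formed doublets ought to lie where the EdU-positive pairs do, chiefly in the upper layers, whereas I expect to find doublets across the whole thickness.

My answer about division will come from EdU and Ickle-free Ki67 counts, and doublets will describe how cells are placed. The flat curve rests on little evidence, and fixed sections cannot show stalling directly, so I would repeat these checks before applying it to adults or lesions.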